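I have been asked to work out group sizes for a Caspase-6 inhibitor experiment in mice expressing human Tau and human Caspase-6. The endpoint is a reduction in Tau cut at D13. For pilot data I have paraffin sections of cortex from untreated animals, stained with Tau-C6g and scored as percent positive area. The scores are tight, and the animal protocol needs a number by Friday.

These scores come from Tau-C6g on paraffin, where it also stains mouse brain lacking its epitope. I could be powering the experiment on signal unrelated to cleavage. First I will run frozen cortex on a denaturing Tau-C6g western, with Caspase-6-digested recombinant human Tau as the standard. A Tau-sized band counts only if wild-type brain and undigested Tau lack it. Group sizes must wait for a measurable band in untreated mice. If none appears, I have no usable endpoint, though cleavage remains possible because this blot can miss cleaved brain Tau.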